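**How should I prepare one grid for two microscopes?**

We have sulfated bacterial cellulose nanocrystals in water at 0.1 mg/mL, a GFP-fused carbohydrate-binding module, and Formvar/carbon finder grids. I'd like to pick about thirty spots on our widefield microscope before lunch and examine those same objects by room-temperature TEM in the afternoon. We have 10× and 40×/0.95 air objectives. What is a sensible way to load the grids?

**Best answer**

You are using position as each object's identity, while the sample has to pass from water into a vacuum. Unattached particles seldom keep their places through that change, because a shrinking liquid film sweeps them along and pulls neighbours together.

If you map these crystals wet, expect some chosen sites to be empty by afternoon and others to hold clumps. The sulfate charge that keeps them dispersed in the tube won't prevent it. You might think of drying them before mapping, but GFP happens to lose much of its fluorescence that way.

Immobilise them in about 1% gelatin before either image. It holds them separate and in place, preserves the fluorescence, and still lets you see them in TEM.

Dilute the crystals to 0.002 mg/mL and label with 0.05 mg/mL binding module for 30 minutes at room temperature. Mix 1:1 by mass with 2% gelatin, roughly 50 µL of each. Food-grade gelatin is fine. Hold at 45 °C for 15 minutes and cool to room temperature. Put 5 µL on a grid, wait 2 minutes, and blot.

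Map promptly at 10×, then photograph spots within the grid openings at 40×. Once the grid is dry, take it to the TEM with no rinse or stain, and identify each target by the arrangement of its neighbours.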